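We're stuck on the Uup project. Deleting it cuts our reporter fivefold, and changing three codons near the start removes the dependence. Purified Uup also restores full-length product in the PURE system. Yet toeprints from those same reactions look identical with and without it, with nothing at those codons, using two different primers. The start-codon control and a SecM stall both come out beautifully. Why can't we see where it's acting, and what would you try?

My best bet is that ribosomes abort at those codons and Uup prevents it. Toeprinting needs a ribosome that stays on the mRNA, as both your controls do, so peptidyl-tRNA drop-off or subunit splitting would be invisible. Short nascent chains are especially vulnerable.

Try trapping them with ATPase-deficient Uup-EQ2 (both Walker B glutamates changed to glutamine; repress until induction, as it's toxic). EttA-EQ2 can hold unstable ribosomes in place, though Uup may differ. Toeprint both templates with buffer, Uup or EQ2 at 5 µM, lowering EQ2 if you see only initiation. An internal band lost on the three-codon mutant places the P site 15 to 16 nucleotides upstream.

Trapping doesn't prove drop-off, so also look for released peptidyl-tRNA:

- Translate the original and three-codon mutant in PURE with 35S-methionine, with and without Uup, for 20 minutes at 37 °C.
- Split each into untreated, peptidyl-tRNA hydrolase (Pth, about 1 µM for 15 minutes) and RNase A portions. Pth cleaves released peptidyl-tRNA but largely spares it inside intact ribosomes.
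- Run a neutral Bis-Tris gel without boiling, to preserve the ester bond. Include a no-template lane to identify charged methionine tRNAs.

Drop-off predicts a band sensitive to both enzymes that fades with Uup or the mutations. Very short products may comigrate with charged tRNA, so use TLC or LC-MS after Pth to resolve them. Their lengths locate the failure.

The runner-up is a pause too brief or fragile to survive reverse transcription. If the band resists Pth, or none appears, toeprint at 1, 2 and 5 minutes with a short extension, keeping magnesium near 10 mM.

Also try synonymous changes at those codons, if you haven't. Retained Uup dependence points to the peptide, while losing it suggests decoding or mRNA structure.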